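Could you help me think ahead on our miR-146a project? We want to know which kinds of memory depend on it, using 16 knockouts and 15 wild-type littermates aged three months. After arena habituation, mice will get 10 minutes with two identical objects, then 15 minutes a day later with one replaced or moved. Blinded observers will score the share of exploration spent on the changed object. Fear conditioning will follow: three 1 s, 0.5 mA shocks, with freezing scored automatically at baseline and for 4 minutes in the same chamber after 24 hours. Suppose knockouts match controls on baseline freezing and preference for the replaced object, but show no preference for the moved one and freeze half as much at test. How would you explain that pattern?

I start with what each task needs. Recognising a replaced object can be supported largely by perirhinal cortex, whereas noticing a moved object and remembering a shock chamber both lean heavily on the hippocampus.

These tests also assume normal movement and willingness to explore, so I wonder about hyperactivity or anxiety. But a change big enough to halve freezing and abolish location preference should probably disturb novel-object performance too. Baseline freezing is weak reassurance because it sits near zero, yet intact preference in a task with nearly identical motor and motivational demands makes this explanation unlikely.

Since miR-146a restrains inflammation, I also consider illness or altered shock sensitivity. Overt inflammatory disease generally develops later than three months in these knockouts, and feeling the shock less could not explain the moved-object result.

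I would therefore read the pattern as impaired hippocampus-dependent spatial and contextual memory at 24 hours, with object recognition spared. Two tasks with very different motivations and readouts point to the same system. They don't separate encoding from consolidation or retrieval, so I would next use a short-delay location test to see whether the memory forms and then fades.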